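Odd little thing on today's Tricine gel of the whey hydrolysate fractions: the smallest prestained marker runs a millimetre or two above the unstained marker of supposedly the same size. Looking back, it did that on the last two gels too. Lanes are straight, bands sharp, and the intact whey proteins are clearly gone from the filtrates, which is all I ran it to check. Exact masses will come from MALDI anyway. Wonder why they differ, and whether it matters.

It's normal, and it doesn't matter here. Prestained markers carry covalently attached dye, which adds mass and alters SDS binding, so they migrate a little differently from their unstained counterparts. The effect tends to show most on the smallest bands, where the dye is a larger share of the molecule. Their stated sizes are also only apparent values that vary with the gel system, and the two ladders may not even use the same protein for that band.

The same offset on three gels with straight lanes and sharp bands is just what you'd expect. Use the unstained ladder for any size estimates and the prestained one to follow the run. Your gel has shown that the intact proteins are gone, so carry on to the MALDI.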